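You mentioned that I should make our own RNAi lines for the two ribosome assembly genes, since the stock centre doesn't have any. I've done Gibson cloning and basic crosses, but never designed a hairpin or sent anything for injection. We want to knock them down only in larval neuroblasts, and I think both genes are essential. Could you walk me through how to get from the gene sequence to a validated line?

I'd make short hairpins in VALIUM20, two or three per gene. Essential genes are usually fine, since the hairpin is mostly silent without Gal4. Its hsp70 promoter can leak a little, though whether that matters varies, so check your lines without a driver for homozygous viability and phenotypes. If leak is a problem, switch to a vector with the Drosophila synthetic core promoter (DSCP).

Use DSIR to pick non-overlapping 21-nucleotide targets in exons shared by all isoforms, rejecting any with matches of 16 or more bases to other transcripts. Put them into the TRiP protocol's oligo template, anneal each pair, and ligate into NheI/EcoRI-cut vector. Sequence the clones, as hairpins often carry errors.

Send midiprep DNA to an injection company for phiC31 integration at attP2. The marker is vermilion, so request a vermilion mutant host and order screening and balancing too. Allow about three months.

Cross to worniu-Gal4 at 25°C, or 29°C for stronger knockdown, with an mCherry hairpin at attP2 as your control. This driver is also active in embryos, so add tub-Gal80ts, keep eggs at 18°C, and shift to 29°C at hatching. Start building that driver stock now.

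Check knockdown by antibody staining, or by qPCR on young larvae using a ubiquitous driver, because other brain cells mask neuroblast knockdown. Then stain third instar brains for Deadpan and Fibrillarin to score neuroblast number and nucleolar size. Ribosomes are long-lived, so phenotypes may take days. Two hairpins giving the same phenotype is good evidence, and rescue with an RNAi-resistant cDNA settles it. If all are weak, try tissue-specific CRISPR.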